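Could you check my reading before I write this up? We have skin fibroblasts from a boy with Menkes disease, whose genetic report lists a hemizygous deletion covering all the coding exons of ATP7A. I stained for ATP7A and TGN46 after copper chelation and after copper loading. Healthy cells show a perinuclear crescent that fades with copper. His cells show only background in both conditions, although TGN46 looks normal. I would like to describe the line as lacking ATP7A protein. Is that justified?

Yes, you can describe it that way.

A blank ATP7A image is misleading when a cell can still make the protein. Endogenous ATP7A is visible mainly because it gathers in the trans-Golgi network, so a normal amount spread around the cell can look like background. For a missense line with normal transcript, I would suspect failed Golgi localisation and ask for a Western blot before accepting any claim of loss.

Your patient, however, has lost the whole coding region from his only copy of the gene. His cells cannot make ATP7A, so there is no dispersed pool for the microscope to miss.

Go ahead with the usual write-up. Check that the culture's identity matches the genetic report, and show patient and healthy cells at identical exposure and contrast. Include the TGN46 channel to show that the cells were permeabilised and the compartment is present. Report the absent staining as consistent with the deletion. You need no trafficking or stability experiments to explain it, and the line will make a useful negative control.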